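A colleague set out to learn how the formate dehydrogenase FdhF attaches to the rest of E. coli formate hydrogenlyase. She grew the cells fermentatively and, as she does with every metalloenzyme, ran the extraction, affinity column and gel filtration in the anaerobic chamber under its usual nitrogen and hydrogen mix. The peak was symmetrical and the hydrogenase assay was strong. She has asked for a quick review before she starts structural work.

This sample probably contains only traces of FdhF, and neither of her checks would reveal that. The remaining complex is active and monodisperse without it. Hydrogen is a substrate, and it may loosen FdhF by reducing a metal site in HycF, although that explanation is unproven.

She should keep the fermentative growth but repeat everything from lysis onward in air, which leaves FdhF on a fraction of the complexes. Her buffer can still contain 1 mM DTT. At gel filtration she should take the earlier of the two main species and pool fractions in which an 80 kDa band runs with the Hyc subunits. Mass spectrometry should confirm that band, and she should measure the yield before using more cells.

The new sample will look worse by her usual standard, with roughly twentyfold less hydrogen uptake and probable damage at the [NiFe] site. It is nevertheless the one that contains her interface. She should attribute the contacts to the air-exposed complex and save the chamber material for activity work. The evidence comes from one laboratory, so running both samples on one gel is a sensible check.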